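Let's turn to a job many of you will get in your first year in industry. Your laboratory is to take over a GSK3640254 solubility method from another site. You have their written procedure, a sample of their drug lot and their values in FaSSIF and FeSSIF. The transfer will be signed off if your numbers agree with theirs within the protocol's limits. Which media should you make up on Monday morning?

Some of you will want to add oleic acid and cholesterol, and there is a time for that. When you fit micelle partition coefficients to predict this drug's absorption, the standard media give you too much fasted exposure and hence too small a food effect, even though the fed prediction looks respectable. Supplemented media give the better fasted prediction.

But look at what gets this job signed off. Two laboratories must obtain the same answer under identical conditions. Nobody is predicting exposure. Put oleic acid in your fasted medium and you should expect about half the other site's value, so you could fail the transfer with flawless technique.

So follow their procedure. Use the same version of each recipe, with the same taurocholate, phosphatidylcholine, buffer and pH. Match their temperature, their equilibration time and their way of removing undissolved solid. Run the specified replicates, assay them as written and judge each medium against the protocol's limits. On Monday morning, you make standard FaSSIF and FeSSIF.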